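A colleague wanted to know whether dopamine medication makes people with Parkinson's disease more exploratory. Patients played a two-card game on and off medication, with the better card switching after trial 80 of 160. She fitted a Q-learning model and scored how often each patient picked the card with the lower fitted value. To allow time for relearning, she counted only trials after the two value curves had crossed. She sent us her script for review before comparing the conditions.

The crossover filter does not do what she needs. In the retained trials, the lower-valued card is nearly always the one the patient spent the first half choosing. Values adjust quickly, whereas that habit may last dozens of trials longer. Medication that merely strengthened habit would therefore raise her score.

We recommended first calculating the same rate on the plateau before trial 80, where habit and value agree. Greater randomness should show there too. An excess limited to the former favourite after the switch, particularly in runs despite losses, suggests habit or slow relearning.

She should then refit all 160 trials using P(old) = logistic(βΔQ + κΔH), where Δ means old card minus new. Each card's choice trace starts at zero and follows H ← H + η(c − H), with c equal to 1 when picked and 0 otherwise, and η fitted. Cross-validating hierarchical versions tests whether medication changes randomness (β), habit (κ) or learning rates.

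Because this approach is unvalidated, she should try it on simulated habit-only and randomness-only effects. If they look alike, her paper should report a "lower-value choice rate" with both explanations.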